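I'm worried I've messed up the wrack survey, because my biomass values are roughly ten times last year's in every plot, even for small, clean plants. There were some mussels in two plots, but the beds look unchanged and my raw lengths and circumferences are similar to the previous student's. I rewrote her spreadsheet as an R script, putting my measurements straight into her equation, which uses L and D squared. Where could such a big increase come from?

You've almost certainly put circumference into an equation that expects diameter. That inflates D squared by π squared, or 9.87, matching your tenfold jump. Her spreadsheet probably converted it in a separate column, and your field data should be fine.

1. Check her cell formulas for that conversion, then add `D <- circumference / pi` before the equation in your script.
2. Run her raw measurements through the script. It should reproduce last year's biomass values.
3. If it doesn't, follow one plant through both versions, checking for length in millimetres versus centimetres, a miscopied coefficient and the scaling for quadrat area.

Mussels in two plots can't explain an increase everywhere. Keep one of her plants in the script as a test for future edits.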